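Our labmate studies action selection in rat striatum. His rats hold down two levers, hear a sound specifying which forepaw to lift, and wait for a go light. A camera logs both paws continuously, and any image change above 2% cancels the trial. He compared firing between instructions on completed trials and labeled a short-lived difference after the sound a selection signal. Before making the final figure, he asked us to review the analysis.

Most people would first tighten the cutoff to 1% and see whether the effect survives. We advised against relying on that, because a paw shift can be far smaller than either cutoff and still follow the instruction reliably. Its command or feedback can then create a brief difference in firing.

The useful question is whether the remaining motion identifies the instruction. We asked him to measure each paw's position and luminance against a baseline taken before the sound. Working rat by rat on completed trials, he should fit a linear discriminant to those measures across the sound and waiting periods, score it on held-out trials, and repeat with permuted labels.

He should then place each rat's paw traces and decoding accuracy beside its neural time course. A transient confined to rats with predictive paws should be reported as possibly movement-related, though that pattern is only correlational. The selection claim should rest on rats that show the transient without predictive motion. Even they could be tensing invisibly against the lever, which muscle recordings would reveal.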